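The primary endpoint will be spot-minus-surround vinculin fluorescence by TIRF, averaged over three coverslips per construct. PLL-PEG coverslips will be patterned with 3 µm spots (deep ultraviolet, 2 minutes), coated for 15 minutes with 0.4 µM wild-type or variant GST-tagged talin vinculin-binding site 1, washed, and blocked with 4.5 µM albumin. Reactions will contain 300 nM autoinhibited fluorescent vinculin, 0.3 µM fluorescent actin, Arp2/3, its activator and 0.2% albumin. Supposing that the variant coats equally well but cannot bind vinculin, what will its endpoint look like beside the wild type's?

Consider what a vinculin molecule meets once you add the reaction. It diffuses with its head clamped to its tail, rarely sticking to the PEG surround. At a wild-type spot it encounters densely packed, exposed VBS1 helices, which need no force to become available. Autoinhibition slows capture, but transient opening lets VBS1 bind the head, and actin binding to the tail helps hold it open. Vinculin therefore accumulates over the following minutes. At a variant spot, it simply diffuses away.

Could it be retained there anyway? It might stick to the UV-exposed surface, but that has already been coated and blocked, and albumin at about 30 µM outnumbers vinculin a hundredfold during the reaction. It might also bind the branched actin forming nearby, but closed vinculin has little affinity for filaments, and the variant offers nothing to open it. Either route would have to favour the spots strongly to rival specific capture, since uniform fluorescence cancels in your subtraction. Neither is likely to give more than a faint residual.

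You should see clearly positive spot-minus-surround fluorescence for the wild type and a value near zero for the variant, so the endpoint should report the binding defect as intended.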